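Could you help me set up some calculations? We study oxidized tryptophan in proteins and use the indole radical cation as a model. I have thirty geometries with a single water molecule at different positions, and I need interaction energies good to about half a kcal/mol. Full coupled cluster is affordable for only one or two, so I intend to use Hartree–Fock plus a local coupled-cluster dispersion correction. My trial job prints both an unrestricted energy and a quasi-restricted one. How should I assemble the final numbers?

Build the Hartree–Fock part from the unrestricted (UHF) energies. In this method, HFLD, only dispersion needs the quasi-restricted orbitals (QROs). Using their energy too looks consistent, but for hydrated aromatic radical cations it can use up your whole error allowance. UHF's poor reputation in MP2 does not carry over here.

1. Run UHF on each complex and both fragments, all in the complex's basis.
2. Compute dispersion with QROs, using TightPNO and TCutPNO = 10⁻⁸.
3. Form ΔE_int = E_UHF(complex) − E_UHF(cation) − E_UHF(water) + E_disp, extrapolating from aug-cc-pVTZ and aug-cc-pVQZ.
4. Read ⟨S²⟩ for every complex and cation. An excess over 0.75 of more than about 0.2 is a warning, though not a calibrated cutoff. Only if contamination is strong, also form QRO and restricted open-shell totals, which may then be better.
5. Spend your coupled-cluster runs where the references disagree, or otherwise on a typical geometry. The evidence favoring UHF covers few systems, so this check matters.

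If a local energy decomposition shows large nondispersive correlation, as in hemibonded geometries, use full DLPNO-CCSD(T) for those.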